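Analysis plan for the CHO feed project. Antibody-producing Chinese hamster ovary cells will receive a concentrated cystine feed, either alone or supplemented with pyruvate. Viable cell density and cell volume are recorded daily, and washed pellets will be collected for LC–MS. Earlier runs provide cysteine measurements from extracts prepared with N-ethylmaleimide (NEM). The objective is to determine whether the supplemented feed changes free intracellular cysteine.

**Primary outcome.** We will compare 1DC and 3GC, the stable products that cysteine forms inside cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate. Pellets for this outcome will be extracted in 80% methanol with no NEM.

**Rationale.** Pyruvate holds cysteine reversibly as the thiazolidine 2MTDC. Even gentle NEM treatment empties that store, so the feeds could give identical Cys–NEM despite different free cysteine. We will label Cys–NEM from parallel pellets as total available cysteine.

**Calculation.** Dried extracts will be reconstituted at 40 µL per µL of cell volume and spiked equally with labelled conjugates. After HILIC separation and confirmation of retention and fragments, each area will be divided by its standard's, then by the cystine-only mean. We will measure 2MTDC in unspiked aliquots because the standards contain NEM.

**Decision rule.** Reduced conjugates with increased 2MTDC and undiminished Cys–NEM will indicate sequestration, provided triose phosphates and conjugate export are comparable.

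**Limitations.** These surrogates accumulate and yield no concentrations. Their transfer to CHO cells is uncertain, so we will first verify that they increase with medium cystine.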